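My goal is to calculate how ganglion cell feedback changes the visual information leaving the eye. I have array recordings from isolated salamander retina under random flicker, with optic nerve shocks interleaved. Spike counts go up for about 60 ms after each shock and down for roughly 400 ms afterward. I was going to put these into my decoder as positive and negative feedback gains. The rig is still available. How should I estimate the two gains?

These records arise when a shock drives many axons at once. Spikes travel backward into the retina within about 5 ms and can recruit circuits, but the stimulation may also briefly change intrinsic excitability. Your positive term could therefore describe feedback that the eye never uses. Absent antidromic spikes and ineffective bath shocks would not resolve this, so establish each phase's origin before decoding.

Start in darkness with cells above 1 Hz, collecting 100–200 shocks spaced by 1–1.5 seconds. Compute rates between boundaries at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each with the 320 ms prestimulus baseline using a Bonferroni-corrected bootstrap over trials. Verify latency in raw traces before labeling the earliest spikes antidromic.

Now do the essential experiment, following those cells into 100 µM meclofenamic acid to close gap junctions. Expect the decrease to go, which is your check on the drug, and the increase to stay. A persistent increase should not enter your decoder as coupling-mediated feedback.

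Separately, use 100 µM picrotoxin and 1 µM strychnine. If this also eliminates the decrease, coupled inhibitory amacrine cells are a likely route. Also try 13 mM potassium, substituted for sodium, looking for more excited cells at a constant antidromic fraction. Give that little weight, as network activity and cell selection shift too.

Return to the flicker. At each delay, fit P(spike) = a + (b − a)/(1 + exp(−k(x − h))), where x is the filtered stimulus, k sets steepness and h is the midpoint. Leave both a and b free. Excitation mainly raises a, meaning stimulus-independent spikes, while suppression lowers b, meaning reduced gain. Fixing a at zero could disguise extra firing as a gain change.

Base your feedback estimate on the validated suppression. Without drugs, leave the increase unexplained. Even with them, support for intrinsic excitability is slim and indirect, since incomplete blockade, excitatory transmission and efferents remain possible.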